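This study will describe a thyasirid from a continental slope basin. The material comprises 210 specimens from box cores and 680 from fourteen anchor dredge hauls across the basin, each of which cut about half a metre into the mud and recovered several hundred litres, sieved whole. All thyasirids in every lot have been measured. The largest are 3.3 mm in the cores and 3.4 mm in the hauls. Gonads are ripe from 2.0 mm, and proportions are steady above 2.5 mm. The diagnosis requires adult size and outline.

Collections of uniformly small, ripe shells arise either because a species is minute or because the gear keeps missing its larger members. The second possibility matters when all the material comes from surface sledges or small, shallowly sieved cores, which could overlook deeply buried, rare or patchy animals that grew on after maturity.

Here the dredges dug deeply, recovered large volumes throughout the basin, and gave essentially the same ceiling as the cores. No bigger shells can be hiding under another name, because every thyasirid was measured. We will therefore follow ordinary descriptive practice.

1. We will pool the material and summarise length, height and inflation, giving ranges and sample sizes.
2. We will describe outline, lunule, posterior sulcus and sculpture from shells above 2.5 mm, where proportions have stabilised.
3. We will select a large, intact holotype and illustrate smaller paratypes beside it.
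4. We will compare these adults with those of related species.

The diagnosis will read, "Shell minute, to 3.4 mm, with ripe gonads from 2.0 mm." No additional sampling is needed.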